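Merchant ships have towed plankton recorders across the Atlantic for decades. In some regions, the water along their tracks shows cooling while the region as a whole warms. The routes have probably crept toward colder places, across gradients larger than the warming itself.

Now take a strip that separates blood into cells and plasma. The plasma looks uniform, yet yields most protein next to the cells, and nobody knows why. Move your scissors and the result moves. Both measurements depend on which portion gets sampled.

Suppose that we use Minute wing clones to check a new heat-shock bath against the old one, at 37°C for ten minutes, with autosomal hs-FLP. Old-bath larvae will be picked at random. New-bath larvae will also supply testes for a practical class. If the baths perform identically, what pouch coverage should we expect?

One group has an extra entry requirement, and such requirements bring along whatever else distinguishes those who qualify. Our route has moved, from both sexes to males alone.

It happens that Minute cells cover substantially less of the pouch in males, even with autosomal FLP. Expect the new bath to fall short by about half the gap between the sexes, and to be blamed for weak induction.

So sex the old-bath larvae too, and compare males from the same vials, split between baths. Neutral clones, which lack the gap, would also serve. And don't call low male coverage stronger competition. Border apoptosis shows no detectable sex difference, and must be measured separately.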